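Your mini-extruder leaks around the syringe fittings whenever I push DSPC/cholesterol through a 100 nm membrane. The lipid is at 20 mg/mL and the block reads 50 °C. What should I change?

Raise the block to 65 °C. DSPC has its phase transition at about 55 °C, so at 50 °C your mixture is probably too stiff to pass easily, and the back pressure forces it out at the fittings. Cholesterol broadens that transition, but these mixtures still extrude best well above it.

For the next run:

1. Reassemble with a fresh membrane and wetted filter supports, since the old ones are probably clogged. Replace any nicked or flattened O-rings, tighten the retainer nut by hand, and check that the needles are snug and fully seated.
2. Push plain buffer through. A leak now points to a seal or assembly fault, whereas a leak only with lipid points to excess resistance. This also fills the dead volume and reduces sample loss.
3. Hydrate the lipid at 65 °C for 30 to 60 minutes, vortexing until no clumps remain. Five freeze-thaw cycles help if your cargo tolerates them.
4. Let the loaded extruder sit on the hot block for 10 minutes, because the sample lags behind the thermometer.
5. Push slowly for 11 to 21 passes, stopping if you need to force it. An odd number leaves the product in the receiving syringe, away from unextruded material.

If resistance is still high, extrude through 400 nm and then 200 nm membranes first, or dilute to 10 mg/mL, although 20 mg/mL is normally workable when hot. Check the cholesterol fraction too, since above roughly 50 mol% it becomes more likely to form crystals that block the pores. A sudden drop in resistance usually means a torn membrane, so replace it and repeat the passes.

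If buffer alone leaks, swap the syringes between sides. A leak that follows the syringe means its needle seal or barrel needs replacing, while one that stays put suggests a worn membrane support. Wear eye protection, and let the syringes cool before rinsing so the glass doesn't crack.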